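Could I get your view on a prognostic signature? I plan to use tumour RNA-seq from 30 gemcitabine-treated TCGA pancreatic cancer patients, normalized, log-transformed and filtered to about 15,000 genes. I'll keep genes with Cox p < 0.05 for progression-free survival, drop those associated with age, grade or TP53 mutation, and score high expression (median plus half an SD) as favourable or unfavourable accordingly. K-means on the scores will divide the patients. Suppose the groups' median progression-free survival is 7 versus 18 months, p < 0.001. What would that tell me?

I'll start with what the gene filter does when there is no biology to find. Testing 15,000 genes at p < 0.05 gives roughly 750 chance hits. Each is kept because it happens to track progression in these 30 patients, and is then labelled favourable or unfavourable using those same outcomes. Combining hundreds of them effectively writes the survival data into the score. K-means splits that score, and the final test rediscovers what I put in. Is that enough to give 7 versus 18 months at p < 0.001? With so many genes and so few patients, it easily is.

Do the other steps protect me? Normalization and log transformation do nothing about reused outcomes. Dropping genes associated with age, grade or TP53 leaves most chance hits in place. The median plus half an SD threshold just recodes the selected genes, and although k-means is unsupervised, its input has already been chosen by outcome.

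I also wonder what a real signal would represent. Bulk pancreatic tumour RNA includes a great deal of stroma and normal tissue, so it could reflect tumour purity. And since everyone received gemcitabine, I couldn't separate general prognosis from drug benefit. Both matter only once the signal survives validation.

So I would learn almost nothing from this separation, because I would expect something similar from shuffled outcomes, and the gap will probably shrink sharply or vanish in new patients. I would permute the paired survival times and censoring indicators about a thousand times, rerunning everything from gene selection onward, and see whether the real separation stands out. Any cross-validation must also repeat selection within each fold. To claim a prognostic signature, I would freeze the genes, thresholds and group assignment rule, then test them in an independent cohort.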